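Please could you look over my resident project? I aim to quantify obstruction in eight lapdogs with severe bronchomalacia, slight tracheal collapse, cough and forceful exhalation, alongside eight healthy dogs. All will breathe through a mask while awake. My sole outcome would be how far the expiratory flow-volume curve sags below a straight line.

That outcome would make your patients look misleadingly similar to the controls. Such dogs exhale rapidly, then trail off for most of expiration, moving too little air to make the curve sag. Measure against time. Divide the duration from flow dropping below 25% of peak to end expiration by total expiratory time. Also express the area under the falling volume-time curve as a percentage of tidal volume times expiratory time. Expect higher fractions and smaller areas in patients. Make these your two outcomes, with bronchoscopy defining the cases.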